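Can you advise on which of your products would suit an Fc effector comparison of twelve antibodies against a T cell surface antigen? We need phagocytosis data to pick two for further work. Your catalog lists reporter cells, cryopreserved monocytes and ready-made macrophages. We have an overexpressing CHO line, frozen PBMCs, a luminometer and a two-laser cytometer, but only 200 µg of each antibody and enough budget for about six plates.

I'd choose our ready-made macrophages and read the assay on your cytometer. They measure actual phagocytosis, and six plates is enough to compare all twelve antibodies and confirm the best.

Use four plates to screen against your CHO line with two macrophage donors. Each 96-well plate holds six antibodies at six concentrations in duplicate, leaving 24 wells for matched isotypes, no antibody, parental CHO and a shared positive control, such as rituximab with Raji cells. Fivefold dilutions from 10 µg/mL in 100 µL wells will use under 10 µg of each antibody for the screen.

Label the targets with CFSE, coat them for 20 minutes, and mix 50,000 with 25,000 macrophages per well in low-attachment plates. That requires about 15 million viable macrophages overall, so order extra for thawing losses. After two to three hours at 37°C, detach and stain with CD11b-APC, assuming you have blue and red lasers. Score the percentage of single macrophages that are CFSE positive. Include cytochalasin D wells to estimate how much signal comes from targets merely stuck to the outside.

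Spend the last two plates testing your best four against T cells isolated from your PBMCs, since overexpressing CHO cells can flatter antibodies that struggle at natural antigen density. Check expression after thawing, and activate the T cells if the antigen requires it. Pick your two on maximum uptake and consistency between donors, then potency. If the antibodies differ in isotype, that will also influence the ranking.

Our cryopreserved monocytes are the alternative if macrophages stretch the budget and you can allow a week in 50 ng/mL M-CSF. If you use them undifferentiated, screen against primary T cells, since CHO cells may be too large for them to engulf. Uptake of cell lines varies between labs, so compare both targets in a few wells first. FcγRIIa reporter cells suit your luminometer and are better for reproducible potency testing later, but they measure receptor signaling rather than engulfment.

Before thawing any macrophages, check that all twelve antibodies bind both target types by flow. It takes only a few micrograms and could save you wells.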